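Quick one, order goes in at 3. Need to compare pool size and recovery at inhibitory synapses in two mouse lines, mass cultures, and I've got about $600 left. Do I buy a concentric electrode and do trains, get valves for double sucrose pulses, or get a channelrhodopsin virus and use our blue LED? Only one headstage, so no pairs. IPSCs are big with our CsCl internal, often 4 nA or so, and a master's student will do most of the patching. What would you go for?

Get the valves. Sucrose gives you pool size and recovery with one headstage, without depending on how many axons you happen to stimulate. Two pinch valves, gravity reservoirs and a simple driver should fit $600. Before ordering, check the voltage, tubing size and that your digitizer can trigger the driver.

Use 500 mM sucrose with TTX, NBQX and APV, applied for about 5 to 8 seconds through a wide outlet, switching straight back to saline. Start with a 30 second interval and rest two minutes between pairs. With currents that large, use 2 to 3 MΩ pipettes and about 70% compensation, or replace much of the CsCl with caesium methanesulfonate if you have it. Sucrose itself can raise access resistance and shrink the second response, so build in a 5 mV test step just before each pulse. Treat recovery as a relative comparison between lines, checking that their resistance changes and current sizes are similar.

Have the student check exchange with dye and record minis first, so you can convert charge to vesicles. VGAT staining of sister coverslips will help distinguish fewer synapses from smaller pools.

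Choose the electrode instead if your hypothesis concerns calcium-dependent recovery after firing or release probability, accepting that absolute pool size will vary with placement. I'd skip the virus, which adds expression variability and unreliable spiking during fast trains.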